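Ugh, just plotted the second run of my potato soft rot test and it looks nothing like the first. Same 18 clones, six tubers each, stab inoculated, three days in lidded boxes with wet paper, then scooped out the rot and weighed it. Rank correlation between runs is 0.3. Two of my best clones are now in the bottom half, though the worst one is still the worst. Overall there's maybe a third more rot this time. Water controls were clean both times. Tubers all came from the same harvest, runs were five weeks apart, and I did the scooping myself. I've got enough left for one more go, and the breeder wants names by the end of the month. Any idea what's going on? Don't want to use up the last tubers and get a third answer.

My best bet is ordinary tuber to tuber variation. Soft rot is noisy, and six tubers will often identify a very susceptible clone while the rest shuffle, just as you saw. Next comes five weeks of storage, since clones age differently, and then box effects, especially if each clone sat in its own box. Slightly stronger inoculum or warmer tubers could explain the extra third, but wouldn't alone reorder much.

Before using more tubers, plot the individual log weights by clone, run and box. If your two fallen clones each have one or two blowouts, it's probably noise. If all six tubers worsened relative to other clones, suspect ageing and look for sprouting or softness. If their box mates worsened too, suspect the box.

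For the last run, drop clones that were poor both times, keeping the worst as a check, and use ten to twelve tubers each if you have them. Warm sound, similarly sized tubers overnight, make two wounds of fixed depth in each, and pipette in equal volumes from one suspension adjusted by optical density to your previous dose. Put one tuber of every clone in each box, with measured water and the same temperature as before. Scoop blind and average the two wounds, which helps even if you only have six tubers.

Expect a somewhat different order again, and analyse all three runs together, with run and box as blocks. Give the breeder three groups: consistently good, consistently poor and unresolved. If those two clones rot badly again, leave them off the shortlist, because resistance needs to last through storage.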